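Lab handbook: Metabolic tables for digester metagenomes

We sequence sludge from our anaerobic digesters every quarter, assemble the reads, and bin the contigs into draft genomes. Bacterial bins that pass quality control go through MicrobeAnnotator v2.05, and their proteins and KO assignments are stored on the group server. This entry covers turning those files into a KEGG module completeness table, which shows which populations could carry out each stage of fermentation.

1. List the KOs with no numeric threshold in the run's KOfam `ko_list` file, and delete their calls from every bin. This step matters most, because MicrobeAnnotator accepts any match to these profiles, however poor, and one false call can complete a short module.

2. If you need a deleted KO, score its profile against the sequences it was built from, and reinstate only hits reaching the lowest score. An e-value filter can admit relatives with other functions. Without rescoring, label dependent modules unassessed.

3. Retain other hits that meet their thresholds, since those cutoffs are calibrated.

4. For each unassigned protein, gather unfiltered hits with an e-value of at most 1e-5 and a bit score of at least half the threshold. Assign a KO only if they all name it. This recovers divergent enzymes while excluding ambiguous ones.

5. Compute completeness from each protein's accepted hit with the lowest e-value, because the original summary still counts the deleted calls.

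These rules have only computational support, and recovered enzymes may use related substrates. Check alignments, domains, and neighboring genes before assigning a population its role.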